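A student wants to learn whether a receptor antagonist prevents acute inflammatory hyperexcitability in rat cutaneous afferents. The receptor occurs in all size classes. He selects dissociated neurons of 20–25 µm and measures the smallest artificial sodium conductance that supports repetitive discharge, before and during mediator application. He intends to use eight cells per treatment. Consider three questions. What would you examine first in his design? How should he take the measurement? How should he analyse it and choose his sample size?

The 20–25 µm diameter is what stands out, and it answers the first question. Such neurons sit near their tipping point before any inflammation, so there is little shift to antagonise. Transiently spiking, convertible cells above 30 µm offer roughly four times the absolute signal. That estimate is thinly supported, so he should confirm it with vehicle.

For the second question, he should keep temperature and kinetics fixed and reset to −65 mV in both conditions. Using two-second steps, he finds each condition's own rheobase within 50 pA, rechecking it while raising conductance until more than three spikes appear. That conductance over capacitance is g*. Fixed suprathreshold steps would measure a different property.

For the third, he should compare Δ = g*(before) − g*(during) between treatments, accounting for baseline. Mediators alone can cause repetitive discharge, giving valid zeros that defeat log ratios. Each group needs about 16 × (SD/(fΔ))² cells for 80% power at the 5% level, where f is the fraction blocked. Even eight larger cells detect only about 70% block or more.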